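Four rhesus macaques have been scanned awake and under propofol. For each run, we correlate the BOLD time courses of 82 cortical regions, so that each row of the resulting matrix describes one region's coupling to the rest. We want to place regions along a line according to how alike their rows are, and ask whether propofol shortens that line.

Plan several kernels and densities first: cosine at 10% as primary, plus normalized angle at 10%, 50% and 90%. The reason emerges from how rows become coordinates.

At 10% density, each row retains about eight entries, so changes among weaker connections vanish. Two rows with roughly equal weights and m shared entries have cosine similarity c ≈ m/8. Sharing none or four gives 0 or 0.5. The default normalized angle, 1 − arccos(c)/π, turns these into 0.5 and 0.67, leaving a third of the gap. These losses plausibly explain why defaults can miss contraction, though the link is unproven.

From affinities A with diagonal row-sum matrix D, form D^(−α)AD^(−α) and normalize its rows. Alpha matters little in practice, so use 0.5. The leading nontrivial eigenvector v gives

range = [λ/(1−λ)] × (max v − min v).

As a graph fragments, λ approaches one and range diverges. Any fragmentation therefore requires higher density for every run.

Since settings determine scale, compare states within each variant, report all standardized effects, and check that their signs match.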